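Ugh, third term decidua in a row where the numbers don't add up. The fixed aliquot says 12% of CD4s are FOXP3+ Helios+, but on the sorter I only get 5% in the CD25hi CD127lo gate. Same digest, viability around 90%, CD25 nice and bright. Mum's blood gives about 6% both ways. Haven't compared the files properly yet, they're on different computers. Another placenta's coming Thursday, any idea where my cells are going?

My bet is that your CD127 cutoff is excluding them. Some decidual Tregs express CD127, so a gate that works in blood can miss them even with bright CD25. This may not hold everywhere, so check it in your files. The agreement in blood argues against a general staining problem.

Before Thursday, export both sets of FCS files to one computer. If the fixed panel includes CD25 and CD127, overlay the FOXP3+ Helios+ cells on that plot and approximate your sort gate. That should separate three possibilities, likeliest first.

1. The gate misses them. If they spill over the CD127 boundary, try gating CD25hi CD26lo regardless of CD127, since CD26 is low on Tregs and present on most conventional cells. If they trail below the box, lower the CD25 boundary as far as FOXP3 purity allows.

2. The denominators differ. If the box holds nearly 12% in the fixed file, compare the parent gates. CD4-dim macrophages can dilute the sorter's percentage, and a tight scatter gate can exclude larger, activated Tregs. Use live, single CD45+ CD3+ CD14-negative CD4+ cells in both.

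3. The 12% is an overestimate. If the extra cells are only FOXP3-dim, they may be background or activated conventional cells, which can also express Helios. Check your cutoff against CD8 cells in the same tube and a decidual FMO.

On Thursday, add CD26 and stain a presort aliquot with the full sort panel plus FOXP3 and Helios. Compare the two gates for purity and the share of all double positives captured. If CD26 does better, collect CD25hi CD26lo Tregs and CD25-low/intermediate conventional cells, leaving a gap. Collect the remaining CD4s separately, then fix and stain a few thousand of each. That will locate the cells even if the old files can't. Set these gates on decidua, keep CD25hi CD127lo for blood, and use a V-bottom plate to limit losses during staining.

If the new Treg fraction is heavily mixed, keep the strict gate for functional work, describe those cells as the CD25hi CD127lo subset, and report frequencies from the fixed stain.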